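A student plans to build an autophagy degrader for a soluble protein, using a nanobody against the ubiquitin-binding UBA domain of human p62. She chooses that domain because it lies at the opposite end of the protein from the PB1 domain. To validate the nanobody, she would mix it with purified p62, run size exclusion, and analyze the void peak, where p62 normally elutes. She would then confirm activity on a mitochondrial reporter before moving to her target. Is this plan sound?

**1. Does the choice of epitope guarantee that p62 stays assembled?**

No. One ubiquitin-competitive UBA nanobody breaks up human p62 oligomers, although they form through PB1. The mechanism is unknown. Her nanobody may behave differently, so she has to check it.

**2. How should she change the column experiment?**

She should keep every fraction, because disrupted p62 leaves the void. She can incubate 12.5 µM p62 with 0–8 equivalents of nanobody for 2 h at 4 °C, then run the mixtures alongside nanobody alone and the assembly-defective K7A/D69A mutant. Gels should rule out precipitation and proteolysis. Intact p62 eluting later indicates disruption, whereas nanobody-bound p62 in the void means large assemblies survive.

**3. Would mitochondrial clearance validate the degrader for her target?**

It would not. A mitochondrion partly substitutes for the oligomerization that soluble cargo requires. A disruptive binder can pass that test and still fail on soluble cargo, probably because assembly is lost, though blocked ubiquitin binding could also explain it. She should check assembly first and, if it is disrupted, try a binder that preserves both functions.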